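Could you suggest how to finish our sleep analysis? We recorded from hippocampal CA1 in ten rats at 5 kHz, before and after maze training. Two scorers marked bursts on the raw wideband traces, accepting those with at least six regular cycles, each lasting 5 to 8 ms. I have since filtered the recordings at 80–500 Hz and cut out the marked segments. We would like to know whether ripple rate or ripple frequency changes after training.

You can measure frequency directly from the segments you have.

Filtered segments mislead when an event's only qualification is that it crossed a threshold in the filtered signal. A strong, brief gamma burst can do that, and its real peak must then be sought in the unfiltered recording, including below 80 Hz. Your scorers, however, required raw cycles of 5 to 8 ms. That corresponds to 125–200 Hz, comfortably inside both your passband and the ripple band.

1. Taper each segment, compute its power spectrum, and record the frequency of the maximum between 80 and 500 Hz.
2. Count the marked events as ripples, and divide by the minutes of non-REM sleep scored in that session.
3. Calculate one rate and one median frequency per rat for each session, using the same electrode both times.
4. Compare the sessions with a paired analysis, treating the rat as the unit, and report each change with its confidence interval.

There is no need to reclassify any events first.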